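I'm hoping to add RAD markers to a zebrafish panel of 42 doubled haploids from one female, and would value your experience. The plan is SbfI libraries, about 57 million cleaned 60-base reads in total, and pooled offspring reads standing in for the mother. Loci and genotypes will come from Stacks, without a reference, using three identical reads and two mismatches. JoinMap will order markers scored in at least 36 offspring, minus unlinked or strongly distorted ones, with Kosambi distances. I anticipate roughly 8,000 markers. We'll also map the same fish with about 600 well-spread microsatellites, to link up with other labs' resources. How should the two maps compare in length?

Let's start with what we are counting. Both maps sample the same 42 female meioses, and therefore the same crossovers. At roughly 3,000 cM, 600 microsatellites sit about 5 cM apart, close enough that interference leaves few hidden double crossovers. Most additional RAD markers will simply share positions with their neighbours.

Could genotyping errors stretch the RAD map? An isolated wrong call mimics two crossovers, adding nearly 5 cM. With about 330,000 genotypes, some 60 such errors, or 0.02%, would add 10%, so we need very clean calls.

Here we should get them. We have about 1.4 million reads per fish over roughly 60,000 SbfI tags, or around twentyfold coverage. More importantly, every fish is homozygous, so the usual error of calling an undersampled heterozygote a homozygote cannot occur. A wrong call requires several reads of the other allele with the true one essentially absent, whereas thin coverage just gives missing data. Merged paralogues tend to appear heterozygous or distorted and drop out, and pooling the offspring recovers both maternal alleles.

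So we should expect the two maps to be about the same length, roughly 3,000 cM across 25 linkage groups, with the RAD map perhaps a few percent longer from better coverage of chromosome ends and occasional errors. We gain marker density, while resolution remains limited to about 2.4 cM per crossover.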